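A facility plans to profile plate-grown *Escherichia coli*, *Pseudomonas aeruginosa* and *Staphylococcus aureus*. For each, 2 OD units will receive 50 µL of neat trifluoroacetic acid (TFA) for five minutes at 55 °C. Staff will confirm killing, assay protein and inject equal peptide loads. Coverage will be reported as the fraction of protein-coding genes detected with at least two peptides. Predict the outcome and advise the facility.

**Model answer.** Different genome sizes would distort raw protein counts, but reporting a fraction allows for that.

More important is that a single short exposure must penetrate cells with very different coverings. Where a barrier limits entry or release, the best-protected sample appears poorest, and success in the others says little about it. In living kidneys, for example, dye placed under the capsule loads proximal tubules but hardly labels collecting ducts, probably through poor access, making them seem unresponsive.

Here *S. aureus*, with its thick wall, is the likely counterpart of the ducts. The other two should be covered well, while its proteome will look misleadingly sparse. Wall thickness alone cannot establish this, since TFA works on Gram-positive *Bacillus*, and incomplete disruption remains a hypothesis. It is a particular fact about *S. aureus* that TFA gives around a third as many peptides as bead-beating, though strains may vary.

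The planned checks will probably pass, with no colonies and an unremarkable protein yield. The facility must instead validate lysis by peptide identifications in the species concerned. For *S. aureus*, it should start with 500 µL of 2% SDS for 10 minutes at 95 °C, followed by three 45-second beatings with 0.1 mm silica at 6.5 m/s, clarification, SP3 bead cleanup and digestion. TFA should replace this only if split-culture triplicates, equally loaded and searched without match-between-runs, show comparable depth.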